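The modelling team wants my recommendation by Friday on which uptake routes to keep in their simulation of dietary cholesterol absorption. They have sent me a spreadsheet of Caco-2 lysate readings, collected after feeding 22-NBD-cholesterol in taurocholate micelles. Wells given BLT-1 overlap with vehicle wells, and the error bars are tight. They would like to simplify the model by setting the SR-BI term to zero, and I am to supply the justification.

I can't justify zero from this. Those error bars describe the NBD probe, which can be blind to a large SR-BI contribution. I would expect it to ignore BLT-1 in this system even while 21-methylpyrenyl-cholesterol uptake fell to under 40% of control. We could be deleting a major route, and more rows of the same data would never warn us.

I'll mark the term as unresolved and request three things.

1. We should repeat the 10 µM BLT-1 comparison with pyrene-labelled or radiolabelled cholesterol alongside NBD.
2. We should confirm that the new tracer needs micelles, by looking for a steep increase between 2 and 5 mM taurocholate.
3. We should test NBD with carriers, ezetimibe and knockdown of SR-BI or NPC1L1 before using it for the model's passive term. Passive entry is only an inference, and uptake can drop with high-dose ezetimibe in Caco-2 or SR-BI deletion in mouse macrophages.

Support for my expected effect is slim, and other groups' findings are mixed. I'll have the team take its parameter from our own validated measurements.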